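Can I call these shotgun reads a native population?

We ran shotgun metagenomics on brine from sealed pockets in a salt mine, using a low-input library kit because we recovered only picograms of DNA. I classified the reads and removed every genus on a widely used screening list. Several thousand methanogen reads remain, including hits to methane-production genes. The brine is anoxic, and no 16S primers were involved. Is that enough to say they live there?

Not yet. Shotgun sequencing also reads DNA introduced during extraction, which can include methanogen DNA. Screening lists largely reflect bacterial surveys and miss it, however well the brine chemistry fits.

Take field, extraction, and library blanks through the same shotgun workflow, using a database that includes archaea. Before filtering, map samples and blanks to the same methanogen references and compare counts and sequence variants. Populations recurring in brine but absent from blanks are probable residents, while comparable representation suggests possible contamination. Yours may be real, but without controls their source remains undetermined.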